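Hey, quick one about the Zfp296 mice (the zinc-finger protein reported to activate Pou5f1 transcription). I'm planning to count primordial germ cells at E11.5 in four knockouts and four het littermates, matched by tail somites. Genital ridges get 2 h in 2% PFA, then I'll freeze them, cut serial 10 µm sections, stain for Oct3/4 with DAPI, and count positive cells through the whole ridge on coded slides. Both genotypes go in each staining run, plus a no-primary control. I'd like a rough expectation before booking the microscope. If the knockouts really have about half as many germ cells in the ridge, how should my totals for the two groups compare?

The count responds to nuclei containing enough Oct3/4 to be recognised. In an E11.5 genital ridge, these are essentially all germ cells, since the surrounding somatic cells are negative. Autofluorescent blood cells can be excluded by their appearance and the no-primary control.

The main concern is that Zfp296 may activate the gene encoding the marker. If knockout germ cells were present but unstained, the count would exaggerate their loss. Missing half of the survivors would turn a true ratio of 0.5 into 0.25, and could produce 0.5 even with no loss at all.

That requires a large fall in expression, however. Oct3/4 staining is normally strong at this stage, so a cell with half the usual amount should still be counted. Pou5f1 has several other activators, and embryos reaching E11.5 must have expressed it adequately earlier without zygotic Zfp296. Germ cells also need Oct3/4 to survive, making a large, persistent negative population less likely. Some dimming is plausible, but wholesale disappearance of the signal from living germ cells is less so. The warning sign would be knockout nuclei fading continuously into background.

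Serial sections also count some nuclei twice, since nuclear diameter is close to section thickness. This inflates both totals by a similar factor and cancels in the ratio unless nuclear size differs substantially.

The knockout totals should therefore be about half those of the heterozygotes. As a rough illustration, 2,000 positive profiles in a heterozygote would correspond to about 1,000 in a knockout, with considerable scatter between embryos. Given the reported link to Pou5f1, co-staining some sections for an independent germ cell marker, such as DDX4 or TRA98, is worthwhile before attributing the deficit to cell number. Finding few germ cells that lack Oct3/4 would confirm that reading.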